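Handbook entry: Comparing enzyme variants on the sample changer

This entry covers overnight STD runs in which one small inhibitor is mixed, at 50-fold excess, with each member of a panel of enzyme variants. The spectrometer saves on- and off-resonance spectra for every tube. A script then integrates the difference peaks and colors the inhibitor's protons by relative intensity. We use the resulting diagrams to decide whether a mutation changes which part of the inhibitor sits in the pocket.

A proton can contact protein yet give no STD, because exchange can broaden it beyond detection.

1. Run inhibitor alone under identical conditions to establish its normal line shapes.
2. Before scripting, overlay each variant's unfiltered off-resonance spectrum on it, because difference spectra conceal lost peaks.
3. Withhold percentages wherever protein causes severe selective broadening, since normalization would exaggerate the survivors.
4. For those variants, report broadened protons as probably involved, alongside protons with clear STD. This inference is qualitative, so check that a competitor sharpens the lines.
5. Normalize the remaining datasets, whose signals are measurable.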